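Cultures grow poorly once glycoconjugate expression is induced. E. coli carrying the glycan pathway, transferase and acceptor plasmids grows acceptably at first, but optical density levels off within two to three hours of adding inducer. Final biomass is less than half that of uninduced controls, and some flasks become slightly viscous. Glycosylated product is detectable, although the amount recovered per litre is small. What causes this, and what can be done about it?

The likeliest cause is envelope stress, as glycan intermediates tie up the undecaprenyl phosphate needed for cell wall synthesis. Viscosity suggests some lysis. In order of likelihood:

1. Lipid-linked glycan accumulates faster than it is transferred. Lower pathway expression, or induce the transferase and acceptor first if promoters allow. Check that the flippase and polymerase are intact.
2. Excess transferase overloads the membrane. Use a weaker promoter or lower-copy plasmid.
3. The acceptor saturates secretion. Look for uncleaved precursor on a blot, and reduce its expression.

To separate these, compare the full strain with versions carrying an empty vector in place of each plasmid. Toxicity from the pathway alone supports the first cause, whereas toxicity without it implicates the proteins. Also treat a viscous sample with DNase and magnesium. Thinning indicates lysis, while persistent sliminess suggests colanic acid, which a wcaJ deletion prevents.

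For the next run, start from fresh transformants, induce at OD600 0.8 to 1.0, and drop to 25 °C. Try your present inducer concentration alongside a third and a tenth of it, harvesting at 4 hours and overnight. Judge by conjugate per litre, and be wary of cultures that recover late, as these are often non-producing mutants.

If growth still stalls, try modest uppS overexpression to enlarge the lipid pool, or grow to higher density and induce briefly.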